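A method that records a group as an individual finds too few individuals and credits each with too much.

At hyperexcitable fly synapses, small spontaneous voltage changes serve as the standard for one vesicle of transmitter. They are too large, probably because several vesicles discharge together, so the number calculated for a nerve impulse comes out low.

Candida yeast without the enzyme Cht3 fail to separate after dividing in rich broth. A cell counter registers each cluster once and assigns it the fluorescence of all its members. In both cases, the material is all there, but wrongly apportioned.

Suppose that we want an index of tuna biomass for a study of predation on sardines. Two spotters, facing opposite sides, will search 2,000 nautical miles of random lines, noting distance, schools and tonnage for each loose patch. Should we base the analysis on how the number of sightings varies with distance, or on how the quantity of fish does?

Schools correspond to vesicles or cells, and sightings to recorded events. The difference is that people draw these boundaries, and may draw them differently with range. A patch straddling the line can become two entries, while its distant twin becomes one. Sightings then thin out and grow with distance, imitating a failure to see small patches. A detection model can fit this well and still be wrong, even allowing for patch size. A spurious detection probability of 0.8 adds 25% to biomass, and so to inferred predation.

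Take the second way, because regrouping leaves the quantity of fish unchanged. Plot total schools and total biomass in bands of equal width. If these decline, narrow the strip or fit detection to individual schools. If they are flat to, say, 4 nautical miles, use a strip transect: divide the biomass inside it by 2 × 4 × 2,000, or 16,000 square nautical miles. Confirm that narrower strips give similar densities.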